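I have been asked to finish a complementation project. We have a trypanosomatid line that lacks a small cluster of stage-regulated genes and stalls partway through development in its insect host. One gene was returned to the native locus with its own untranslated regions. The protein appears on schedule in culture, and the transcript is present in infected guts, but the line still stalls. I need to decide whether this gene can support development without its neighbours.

My first thought is to write "not sufficient", but that assumes the protein was made in the insect. Nobody has looked. These organisms regulate expression mostly after transcription, so even this careful construct could make protein in a flask and only RNA in a gut.

I will infect insects in parallel with wild type, the deletion, this add-back and a line carrying the whole locus in its original order and spacing. I will dissect when wild type expresses the protein, including a time before the lines diverge if expression starts that early. Then I will run immunofluorescence beside cultured add-back cells at identical settings, taking background from gut-derived deletion cells. Within stages assigned by morphology, I will compare brightness, location and the fraction positive against the whole-locus line.

If expression matches and the whole locus rescues, I can write "insufficient in this background". If the right stage is present but unstained, I should suspect the construct. If that stage never appears, missing protein could be either cause or consequence of the stall. In both of those cases, sufficiency stays unresolved.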